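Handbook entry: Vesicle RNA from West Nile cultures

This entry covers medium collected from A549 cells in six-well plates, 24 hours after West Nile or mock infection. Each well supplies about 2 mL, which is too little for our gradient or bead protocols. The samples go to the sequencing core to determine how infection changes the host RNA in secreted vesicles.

1. Clear debris at 5,000 × g (1 hour, 4°C).
2. Add RNase A to 1 U/mL, mocks included, because heating alone leaves viral RNA. Omit detergent.
3. Hold at 56°C for 1 hour. Virions, which would otherwise co-precipitate, rupture while surviving vesicles shelter their RNA.
4. Pellet denatured protein at 3,000 × g (15 minutes, 4°C).
5. Precipitate the supernatant with ExoQuick-TC, drain, and lyse in strong denaturant to disable RNase.

Validation is limited, so first verify clearance (plaque assay and RT-PCR) and vesicle survival, keeping normal containment.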